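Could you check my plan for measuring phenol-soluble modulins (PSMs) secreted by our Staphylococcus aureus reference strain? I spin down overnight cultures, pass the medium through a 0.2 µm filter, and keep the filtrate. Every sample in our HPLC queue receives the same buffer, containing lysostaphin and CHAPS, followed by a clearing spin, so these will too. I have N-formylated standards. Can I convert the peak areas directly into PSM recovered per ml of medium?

The routine approach is to add the buffer, spin, and quantify what stays dissolved, and its weakness appears when the tube contains cells. Lysing S. aureus before CHAPS extraction gives less PSM than washing it intact, possibly because material from the broken cells binds the peptides. That is why a cleared lysate cannot stand for everything in a pellet.

Your samples, however, are filtered before they meet the enzyme. There are no cells for it to open and no cell contents for it to release, so go ahead as planned.

Process the filtrates identically, and run a blank of sterile broth with buffer to identify background peaks. Detect at 215 nm, making sure that PSMα1 separates from δ-toxin. Convert each area to mass with the matching standard. Then divide by the volume of medium represented in the injection, which is starting volume × fraction carried forward × fraction injected. The result is PSM recovered per ml of medium, just as you intended.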